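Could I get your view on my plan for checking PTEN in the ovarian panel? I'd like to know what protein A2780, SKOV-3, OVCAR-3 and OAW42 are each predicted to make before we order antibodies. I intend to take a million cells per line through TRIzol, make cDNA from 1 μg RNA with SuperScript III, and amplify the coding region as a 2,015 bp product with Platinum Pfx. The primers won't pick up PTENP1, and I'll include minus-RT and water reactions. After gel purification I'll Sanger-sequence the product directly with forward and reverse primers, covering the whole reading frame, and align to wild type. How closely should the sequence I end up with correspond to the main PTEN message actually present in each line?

I'll start with what a PTEN transcript experiences. It sits in a growing cell, perhaps spends a few minutes in a wash or trypsin, and then meets TRIzol, which inactivates RNases almost immediately. That is too brief to replace the main message with another, so prompt lysis preserves the population I want.

Before harvest, though, a transcript carrying a premature stop may have been removed by nonsense-mediated decay. A heterozygous truncating allele could therefore look faint or absent. That would matter for genotyping, but here the surviving message is the thing being asked about, and it is what the cell has available to translate.

Next the message gets copied, and I wonder whether a polymerase error could pass as a mutation. A microgram of RNA should supply thousands of PTEN templates at the very least, Pfx proofreads, and direct sequencing reads the whole pool. An error needs to reach roughly 15 to 20% of molecules to show convincingly, whereas even a first-cycle error would be confined to a tiny fraction. Reverse transcription errors are similarly scattered. I would worry only with cloned products or a barely amplifiable sample.

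Finally, cutting out the 2,015 bp band could leave behind a differently spliced message. A dominant variant retaining both primer sites should show on the gel, though, so I would sequence any strong unexpected band and investigate any line that gives no product.

I expect the sequence to match each line's main PTEN message closely, normally base for base across the reading frame, including any real substitutions or small indels. Two well-expressed alleles will give mixed peaks, or overlapping traces after an indel. Since reads run roughly 800 bases, I would include internal primers to get the intended coverage. The plan is sound for predicting the proteins and choosing antibody epitopes, with protein abundance left for the blot.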